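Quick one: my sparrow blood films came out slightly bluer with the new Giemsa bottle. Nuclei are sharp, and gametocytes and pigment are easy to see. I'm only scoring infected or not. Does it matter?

No, it doesn't matter for scoring infected or not. If nuclei are sharp and gametocytes and pigment are easy to see, the stain is doing its job. Small colour shifts between bottles are normal, so there's no need to restain or to treat these films differently.

Carry on with the same search effort per bird, since that affects detection of light infections far more than the tint does, and note the new lot number and the date you switched.

If later films get blue enough to hide parasites, check that the buffer is about pH 7.2, because alkaline buffer is a common cause. If it is, shorten the staining by five to ten minutes on a spare film. Keeping one good positive slide from the old bottle gives you a handy reference.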